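When you permeabilize C. elegans L1 larvae with pronase for antibody staining, it is natural to calibrate one digestion time on wild type and use it for every strain without a known cuticle defect. However, some strains permeabilize quickly while others need longer, although the evidence for this is anecdotal. Permeabilization can also fail even after roughly half an hour, which is known from a single strain. The cause of these differences isn't known.

This applies to starved L1s given 2 minutes of SDS-DTT, then 15 mg/mL pronase E at room temperature with shearing through a 25-gauge needle. Whether it extends to fed larvae, later stages or other protocols isn't established. The informal impression is that larger pellets permeabilize faster, so keep compacted pellets similar in size and at 40 µL or less.

Watching each tube costs little and makes sense whatever drives the variation, so start there. Every few minutes, examine a 1–2 µL drop under a dissecting microscope. Begin before about 7 minutes, and be prepared to continue to roughly 30. When worm fragments and single cells begin to increase, stop that tube by adding 900 µL of egg buffer or L15-FBS per 100 µL of pronase. Single cells look like dust at 100x. This approach yields stainable larvae, though it isn't known to outperform a fixed time. It is working if a control antibody stains internal cells in every strain and the cells you need are still present. Look closely at heads and tails, which occasionally lose cells.

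To quantify nuclear staining, start by subtracting background and dividing the signal in your cell of interest by that in a neighboring reference nucleus, such as a germ cell's nearest somatic neighbor. This ratio can distinguish genotypes, but whether it cancels differences in digestion isn't established. It is doing its job if the ratio stays steady across shorter and longer digestions of one strain.

Pilot every strain before an important experiment. Digest duplicate pellets, matched for size and age, with the same reagents and shearing on two days, and score the time to fragmentation blind to strain. Include a larger pellet of one strain to see whether size matters in your hands, and standardize it tightly if it does.

If an essential strain repeatedly fails the pilot, the first thing to try is an independently constructed strain of the same genotype, although whether this helps isn't established. If times differ by strain or scatter between duplicates, keep monitoring every tube. If they all agree, use one fixed time with spot checks.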